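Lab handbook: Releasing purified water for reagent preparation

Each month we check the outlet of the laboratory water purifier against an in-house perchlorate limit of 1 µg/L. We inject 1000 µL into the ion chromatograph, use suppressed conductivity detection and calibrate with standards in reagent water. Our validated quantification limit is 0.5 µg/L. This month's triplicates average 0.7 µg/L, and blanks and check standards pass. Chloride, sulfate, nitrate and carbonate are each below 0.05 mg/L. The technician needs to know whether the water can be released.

1. Look at the major anions. At tap-water levels, their tail can make perchlorate near 1 µg/L read 30–50% low, with greater losses at larger injections and lower concentrations, so exceedances can pass. That effect varies between laboratories, so check it with a low spike whenever you run mineral-bearing water.
2. Use the ordinary calibration here. These anions are practically absent, so the sample behaves like the standards and needs no cleanup or correction.
3. Report 0.7 µg/L and release the water, because the result is quantifiable, the controls pass and the limit is met.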